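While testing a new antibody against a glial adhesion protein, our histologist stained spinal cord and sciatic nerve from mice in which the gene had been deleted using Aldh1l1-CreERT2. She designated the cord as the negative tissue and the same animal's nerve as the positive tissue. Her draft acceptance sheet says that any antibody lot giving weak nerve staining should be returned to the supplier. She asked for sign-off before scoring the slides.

The sheet needs a different positive control, because a good antibody could fail this test. The driver cannot be assumed to stop at the central nervous system or the ganglia. In tongue, Schwann cells can express Aldh1l1, and induction can lower a floxed protein in nerves. Weak sciatic staining might therefore be an accurate report of deletion. Support is limited to one protein in tongue, so she must establish whether sciatic nerve behaves similarly.

1. Judge antibody lots on nerve from tamoxifen-treated Cre-negative littermates, processed alongside the knockouts. This is the most important change.
2. Examine sciatic sections for overlap of Aldh1l1 and S100. Where a reporter cross exists, score the proportion of SOX10-positive cells labeled after induction, since the native gene and the transgene may behave differently.
3. Identify which nerve cells make the antigen. Any axonal or vascular contribution should persist. Estimate the surviving signal as 1 − f × r × (1 − 2^(−t/h)), with f the Schwann cell share, r the proportion of those cells lacking both alleles, t the time since deletion and h the protein's half-life. Partial loss is compatible with both a specific antibody and successful targeting, while a long-lived antigen may show almost none.
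4. Trace fascicles using a separate marker, because tracing on the test antibody would omit depleted areas. Subtract background within the glial area, and compare genotypes with each mouse contributing a single mean.
5. If the genotypes stain equally, confirm that induction worked in brain and run PCR for the recombined allele in nerve. Equal staining alone could reflect spared cells, slow turnover or nonspecific binding.
6. Pass the findings to the colony's users. Their phenotypes could involve Schwann cells, ganglionic glia or liver as well as astrocytes, and separating these requires a second driver or a local intervention.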